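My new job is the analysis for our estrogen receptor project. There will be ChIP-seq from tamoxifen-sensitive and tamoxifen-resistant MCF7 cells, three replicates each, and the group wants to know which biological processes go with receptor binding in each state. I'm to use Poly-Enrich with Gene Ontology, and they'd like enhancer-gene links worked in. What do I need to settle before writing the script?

These peaks come from sequencing DNA pulled down with the receptor, so they tell me where it sits without telling me which gene it acts on. Much of that binding is distal, and a link catalog will cover only some of it.

My instinct would be to keep the covered peaks and discard the rest. But maps beat plain nearest-gene assignment significantly only when the rest go to their nearest gene. I suspect that's because real connections are missing from the catalogs, though I can't exclude a simple benefit from retaining more peaks. Either way, this is the step I most need to get right.

First, I'll pool DNase and FANTOM5 enhancers across cell types and merge the ChIA-PET, FANTOM5 and DNase-correlation links. That's one of several top combinations. Pooled maps do about as well as cell-specific ones, so I needn't hunt for an MCF7 version.

Second, I'll leave the enhancer widths untouched. Growing them to 1 kb would catch more peaks, but it makes results worse far more often than better.

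Third, peaks beyond 5 kb from a transcription start site will go to their linked genes.

Fourth, any distal peak still unassigned will go to the gene with the closest start site.

Fifth, promoter peaks will go to their nearest gene. Our question covers all receptor binding, and distal peaks by themselves wouldn't outdo nearest-gene assignment of the whole set.

Then I'll check that no peak has vanished and run Poly-Enrich for each state. If an interesting gene turns up in the resistant cells through the fourth step, it's only a candidate.

The group is asking about processes, so I'll script these five steps once and use the identical map for sensitive and resistant cells.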